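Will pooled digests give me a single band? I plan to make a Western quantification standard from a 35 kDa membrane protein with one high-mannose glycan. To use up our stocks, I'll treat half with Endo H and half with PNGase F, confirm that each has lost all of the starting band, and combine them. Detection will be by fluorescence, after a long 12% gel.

People will warn you about partial digestion, but your check before pooling covers that.

What catches my eye is the mixing of products from two routes as though they were one substance. Even when their weights barely differ, a separation that also senses shape, charge and detergent uptake may pull them apart.

Half of your molecules will keep one GlcNAc, left by Endo H, while the rest will have none. The standard could thus become a close doublet. You might suspect degradation, or box only one band, undercount the standard and overestimate every sample.

For a membrane protein around this size, that 0.2 kDa sugar can be enough to set the Endo H product visibly above the PNGase F product. The explanation probably goes beyond mass, and with evidence from just one protein I can't promise that yours will split. Keep the tubes separate for now, and run them in adjacent lanes on the gel you intend to use, as slim bands of comparable brightness. If an offset appears each time, your gel distinguishes one sugar from none, and you should make the standard with one enzyme. Pool them only if they consistently run level.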